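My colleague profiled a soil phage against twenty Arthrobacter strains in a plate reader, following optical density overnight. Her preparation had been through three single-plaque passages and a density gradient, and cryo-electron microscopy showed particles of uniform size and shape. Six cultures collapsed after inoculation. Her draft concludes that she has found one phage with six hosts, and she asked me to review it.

The six collapses describe the preparation, because optical density cannot reveal which phage caused them. Two phages that look identical can remain together through repeated plaque passages and banding. Before claiming one, she should sequence nuclease-treated particles from that preparation, assemble all clean reads de novo and examine every viral contig. One genome explaining essentially all viral reads supports a single phage. If several appear, she should test fresh plaques with PCR specific to each, then regrow, resequence and reassay any single-marker lysate. Markers that stay together should be reported as co-occurring phages.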